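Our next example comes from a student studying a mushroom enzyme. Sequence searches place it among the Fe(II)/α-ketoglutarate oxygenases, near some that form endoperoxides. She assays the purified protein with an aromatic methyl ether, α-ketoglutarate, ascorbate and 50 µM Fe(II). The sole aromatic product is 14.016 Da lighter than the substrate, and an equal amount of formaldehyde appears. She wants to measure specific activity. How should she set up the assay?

She should keep supplying iron, because empty active sites would make her underestimate the activity. When would we advise otherwise? If she expected an endoperoxide product, unbound Fe(II) could split its O–O bond and leave a rearranged compound of the same mass. We would then rely on copurified metal first and supplement only a comparison tube.

But look at what she measured. Losing 14.016 Da while releasing one formaldehyde is the signature of demethylation. The enzyme hydroxylates the methyl group, which then departs and leaves a phenol. Neither her substrate nor her product contains a peroxide, whatever the enzyme's relatives may make.

So she uses the ordinary assay. She makes a fresh ferrous stock, confirms that 50 µM lies on the activity plateau, and includes blanks lacking protein or α-ketoglutarate. She quantifies the phenol against a standard at several early times and checks that the rate doubles when she doubles the enzyme. Dividing micromoles formed per minute by milligrams of protein gives her the specific activity.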